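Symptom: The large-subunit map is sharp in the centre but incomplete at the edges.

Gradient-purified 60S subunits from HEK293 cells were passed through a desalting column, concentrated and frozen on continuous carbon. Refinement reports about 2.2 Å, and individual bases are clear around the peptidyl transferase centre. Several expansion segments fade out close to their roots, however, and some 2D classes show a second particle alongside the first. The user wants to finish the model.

Possible cause: Desalting removed the sucrose. This helps contrast, but isolated subunits may then aggregate and suffer surface damage. Neither a carbon film nor a sharp core rules that out.

Check: See whether the faint regions lie on one face that could have touched an interface.

Remedy: Remake the sample with sucrose present throughout, before concluding that the segments are flexible.

1. Skip the column. Dilute fresh fractions sixfold to reach 12% sucrose and 90–100 mM KCl, maintaining HEPES, magnesium and DTT. Calculate each diluent concentration as (6 × target − pool)/5.
2. Ultrafilter to roughly 2 µM, with no sucrose-free washes.
3. Immediately before freezing grids, dilute tenfold to 200 nM subunits and 1.2% sucrose.
4. Reconstruct the old and new samples from the same number of particles, and filter both to about 6 Å.

Interpretation: Restored segments indicate a preparation artefact, although the L1 stalk and expansion segments will keep some natural blur. These concentrations rest on limited experience, so try nearby values if clustering persists or contrast is poor.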